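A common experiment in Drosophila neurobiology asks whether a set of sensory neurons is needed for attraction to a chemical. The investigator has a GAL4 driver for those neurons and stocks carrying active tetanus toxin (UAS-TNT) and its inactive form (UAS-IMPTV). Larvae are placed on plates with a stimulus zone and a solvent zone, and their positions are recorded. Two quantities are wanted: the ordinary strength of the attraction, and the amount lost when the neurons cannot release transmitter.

The customary design compares TNT with IMPTV and calls the IMPTV larvae normal. Its flaw is that the inactive protein can itself reduce attraction, producing a score between those of non-expressing and silenced animals. Indirect toxicity is suspected but unproven. Normal behavior must therefore be measured in larvae that express neither protein.

1. Prepare a baseline group carrying UAS-TNT and the driver's empty landing site. This is the most important addition to the design.
2. Select the dose from a dose-response curve in these larvae. Attraction may peak at low doses, and very high doses can make neutral compounds attractive.
3. Test the baseline, driver-plus-IMPTV and driver-plus-TNT groups together in matched backgrounds. Include driver-only larvae to reveal any effect of GAL4.
4. Calculate (time on stimulus − time on solvent)/total time, treating plates as replicates. Denote the three main group means B, I and T, respectively.
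5. Estimate each pairwise difference with a Tukey confidence interval. B − T is the whole deficit, and B − I is the loss without synaptobrevin cleavage. Given comparable expression, I − T is the further loss due to synaptic block.
6. Interpret the pattern. If B and I both exceed T, and B − I is small with a narrow interval, silencing explains the deficit. Nonsignificance alone does not show equivalence. If B > I > T, report B as normal and I as intermediate, since part of the deficit may be nonspecific. If I and T are similarly reduced, the loss cannot be assigned to silencing.
7. When I is low, test UAS-IMPTV without the driver. Impairment there suggests the insertion, leaky expression or background. Confirm the neurons' role with another silencer or cell-specific rescue of a sensory mutant.

No general correction converts I into B, and sometimes there is no gap at all. Measure it for each driver, stimulus and dose. Wherever B is missing, present I as a possible underestimate of normal attraction.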